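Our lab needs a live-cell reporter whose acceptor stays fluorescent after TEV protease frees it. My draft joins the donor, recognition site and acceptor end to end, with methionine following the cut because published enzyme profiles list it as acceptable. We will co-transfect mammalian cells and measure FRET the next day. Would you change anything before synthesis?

Yes, use glycine after the cut, followed by a charged spacer of around ten residues, such as FLAG. Beside a folded acceptor, even the canonical site may be less than half cleaved overnight, and methionine can reduce that to almost nothing despite those profiles. The spacer can allow nearly complete cutting while sparing the acceptor. Few constructs support this, so titrate the protease to check yours. At a modest dose, corrected FRET efficiency divided by its no-protease value should be near zero across cells, with a calibrated donor-to-acceptor ratio near one.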